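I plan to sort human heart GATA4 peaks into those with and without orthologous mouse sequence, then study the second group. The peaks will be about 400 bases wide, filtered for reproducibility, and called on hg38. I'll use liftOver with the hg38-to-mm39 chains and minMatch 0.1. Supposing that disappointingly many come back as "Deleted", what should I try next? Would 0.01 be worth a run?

Best answer: People will ask whether you have mixed up genome builds, but your peaks and your chains both start from hg38.

Notice instead that both of your runs would consult the same precomputed set of matches. When an earlier stage has thrown a candidate away, no amount of leniency at a later stage brings it back. A search that makes different choices at the start, however, may keep it.

The earlier stage here is the pipeline that anchored and filtered the chains, and minMatch is the later one. "Deleted" says only that the chains don't cover your region, so 0.01 will return those peaks as "Deleted" again. It would be easy to take that stubbornness as proof that mouse lacks the sequence, and your second group would be padded with alignable peaks.

Try another source, and reserve "non-alignable" for peaks that fail in both. Ensembl's mammalian EPO alignment is suitable, whereas a multiple alignment assembled from the same pairwise chains would inherit their holes. Match the assemblies, query the whole peak set, and accept a peak if even one base sits opposite a mouse base rather than a gap.

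Don't be discouraged if EPO's overall success rate is no better, because equal totals can hide different peaks. Count those placed by both, by each alone and by neither. Check that shared placements agree and that a sample of rescues have the expected neighbouring genes, then take the "neither" group forward.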